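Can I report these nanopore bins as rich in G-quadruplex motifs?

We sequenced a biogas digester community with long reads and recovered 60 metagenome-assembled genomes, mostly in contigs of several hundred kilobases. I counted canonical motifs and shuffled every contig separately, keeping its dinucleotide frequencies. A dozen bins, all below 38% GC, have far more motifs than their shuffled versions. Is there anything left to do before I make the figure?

Yes, you need a much finer shuffle. A contig that long behaves like a whole genome: randomizing it dissolves any kilobase-scale G-rich neighborhoods. Those are where chance motifs concentrate in low-GC DNA, so your expectation may be far too small, whichever sequencer supplied the reads.

Split every contig into 1-kb pieces, shuffle each with its dinucleotides retained, and stitch them back in order. Do this about 1,000 times and scan both strands as before. For each bin, use p = (1 + randomized totals at or above the real total)/(1 + randomizations). Plot log2((observed + 0.5)/(null mean + 0.5)) for both nulls, give the raw counts, and mark as enriched only the bins that pass locally. Many of your dozen may not.

Try 200-bp pieces too, as the ideal size is unsettled, though short pieces can swallow real signal. Also check whether guanine runs are unusually dense in the kilobase flanking the motifs, and whether the excess survives counting duplicated motifs once. None of this tests whether they fold.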